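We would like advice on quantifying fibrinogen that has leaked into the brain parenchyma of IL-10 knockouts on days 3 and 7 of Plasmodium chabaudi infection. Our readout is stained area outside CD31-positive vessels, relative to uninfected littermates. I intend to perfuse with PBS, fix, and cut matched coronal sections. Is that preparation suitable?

Yes, perfused sections are the right choice. They can mislead when the aim is to say when clotting starts, since the early coagula in these mice are moving within vessels and show up in live recordings while staining is still indecisive. Your readout lies outside the vessels. Whatever is travelling in the lumen forms no part of it, and plasma left behind would only add background.

Perfuse every animal with the same volume at the same gentle rate, and keep fixation time constant. Stain infected and control tissue together for fibrin(ogen) and CD31, including a slide without primary antibody. Acquire matched regions with identical settings.

Build a vessel mask from CD31, fill the lumens, and measure stained area beyond that mask using one threshold, with group identities hidden. Decide beforehand how you will recognise and exclude badly flushed brains. Average the fields to get one value per mouse, then compare each day with its littermate controls.

Keep the PBS perfusion and proceed with both time points.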